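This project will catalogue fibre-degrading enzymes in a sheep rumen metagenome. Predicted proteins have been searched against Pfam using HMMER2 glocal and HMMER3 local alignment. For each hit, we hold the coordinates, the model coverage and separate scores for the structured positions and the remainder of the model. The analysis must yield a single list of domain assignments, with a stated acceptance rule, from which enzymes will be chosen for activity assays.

These hits arise through different reporting processes. HMMER3 returns prefiltered, high-scoring fragments, while HMMER2 glocal also returns many poor whole-model alignments. This probably helps explain why, after fold-critical rescoring, HMMER3's wrong hits look stronger, even though HMMER2 sheds its forced loop penalties. A shared threshold of 0.1 could admit about half of HMMER2's reported errors and around 80% of HMMER3's.

We will therefore set two thresholds. Sequences of known structure will go through both pipelines, with each superfamily mapped to all its models and hits to other models labelled negative. For each program, we will calculate FPR(t) as the number of negatives with fold-critical E ≤ t divided by all its reported negatives, and select t for a rate of 1%.

We anticipate a threshold 100 to 1,000 times lower for HMMER3. Because that expectation has narrow support, reserved superfamilies will be used to check errors and sensitivity. We will report counts alongside rates, and will not present FPR as the proportion of catalogue entries that are wrong.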